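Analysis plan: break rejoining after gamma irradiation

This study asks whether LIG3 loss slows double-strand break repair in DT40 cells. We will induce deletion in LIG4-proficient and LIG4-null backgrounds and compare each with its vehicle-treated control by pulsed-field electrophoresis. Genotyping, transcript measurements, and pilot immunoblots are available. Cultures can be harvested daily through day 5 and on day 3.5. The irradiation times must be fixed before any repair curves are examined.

Extract activity will determine the irradiation times. Band disappearance will not be required, because ligation collapses by days 2 to 3 while the band persists beyond the start of apoptosis around day 4.

At each harvest, we will score apoptosis and incubate 0.5 to 2 µg of dialyzed whole-cell extract with 50 ng of cohesive-ended linear plasmid for one hour at 25°C, with ATP and magnesium. Gel signals will be expressed as products/(products + linear substrate) and calibrated against control dilutions. This reaction chiefly reflects LIG3, although LIG1 and LIG4 support chromosomal repair.

Depletion will be accepted if 5 µg of extract remains inactive, about 5 ng of purified LIG3 restores joining, and nick ligation confirms the loss. We will irradiate at qualifying times before apoptosis rises, provisionally days 3 and 3.5. Because findings differ among laboratories, our own time course will decide.

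The LIG4-null comparison will test alternative end joining. Since trace LIG3 or early apoptosis could affect repair, conclusions will require confirmation in null cells sustained by another mitochondrially targeted ligase.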